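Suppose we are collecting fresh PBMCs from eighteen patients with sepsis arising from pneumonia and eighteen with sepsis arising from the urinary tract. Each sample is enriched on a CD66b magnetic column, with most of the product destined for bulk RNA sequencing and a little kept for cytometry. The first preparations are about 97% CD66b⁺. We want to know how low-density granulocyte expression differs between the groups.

Begin by splitting each product on a plot of CD66b against CD14. The need for this follows from how the sample forms.

A column retains any cell carrying enough beads. In sepsis, that can include CD66b-high CD14⁻CD15⁺ granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells. If there are G and M of these among N cells, then

purity = (G + M)/N.

Replacing granulocytes with monocytic cells leaves this number unchanged. CD14 supplies the missing quantity, f = M/(G + M).

Now let each granulocyte yield one unit of RNA and each monocytic cell yield r units. Ignoring other cells, their contributions are proportional to 1 − f and fr, so

monocytic RNA share = fr/(fr + 1 − f).

Monocytes usually yield more than mature neutrophils. Assuming f = 0.15 and r = 4 purely for illustration, about 41% of the RNA is monocytic despite excellent purity. Unequal f between groups can therefore mimic gene regulation.

This leads to the following procedure.

1. Stain every input and product for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR.
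2. Gate live singlets without excluding monocytes by scatter. Define positivity with fluorescence-minus-one controls, and separate low from high where the populations divide. Treat CD15 as corroboration, since it may resolve them poorly.
3. Report each sample as PBMC-derived CD66b⁺ cells with both percentages. If these are missing, say that it may be mixed. Calling either subset suppressor cells requires showing that it suppresses T cells.
4. To answer the granulocyte question directly, sort CD66b-high CD14⁻ cells, or deplete CD14⁺ cells beforehand and measure again.
5. For mixed libraries, plot VCAN and CSF1R against f, and test whether group differences persist with f in the model.

The algebra cannot supply f, and evidence on its usual size is thin, so measure it in each patient. Imaging helps exclude monocyte–neutrophil aggregates.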